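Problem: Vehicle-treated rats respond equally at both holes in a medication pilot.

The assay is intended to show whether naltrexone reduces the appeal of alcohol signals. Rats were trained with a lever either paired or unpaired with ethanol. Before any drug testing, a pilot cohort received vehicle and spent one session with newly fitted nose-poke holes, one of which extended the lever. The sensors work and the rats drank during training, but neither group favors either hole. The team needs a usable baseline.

Possible cause: Testing may have stopped too soon. An ethanol cue can reinforce poking in some later sessions despite a blank first test, and may do so only in sign-trackers, meaning rats that engaged the lever in training. Without a baseline effect, the assay cannot show that a drug reduces it.

Action: Extend the pilot to about four consecutive daily tests, withholding ethanol. Classify sign-trackers from the training records first. For each day, compute (active − inactive pokes) in paired rats minus (active − inactive pokes) in unpaired rats. Fit group, hole and day in one analysis, and correct your preplanned comparisons, including sign-trackers versus other paired animals. Graph both holes, since preference can come and go. Carry repeated testing into the drug experiment.

Caution: A short habituation period is no substitute, because the first test can still be negative afterward. The idea that investigating new holes conceals preference is unconfirmed, and rats may simply learn the response gradually.

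Limits: Experience is mixed. Support for the delay comes from a single laboratory, and food cues in others often need just one session, with no stated habituation. Use the pilot to check your own timing.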